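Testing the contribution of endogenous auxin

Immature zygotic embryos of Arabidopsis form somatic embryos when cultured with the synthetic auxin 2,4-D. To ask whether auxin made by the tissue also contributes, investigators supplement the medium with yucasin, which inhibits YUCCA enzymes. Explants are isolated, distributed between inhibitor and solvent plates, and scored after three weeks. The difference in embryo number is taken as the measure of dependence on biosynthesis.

The interval between isolation and first contact with yucasin is the detail an experienced worker checks. With no interval, the entire batch may die, making a partial dependence look absolute. Thriving solvent controls offer no protection against this error.

Begin with a one-day preculture on solid B5, 2% sucrose and 4.5 µM 2,4-D. Next, transfer both groups to fresh medium of that composition, supplemented with yucasin or matched 0.1% DMSO. Treatment still precedes detectable new embryo identity by about five days. Try 50, 100 and 150 µM, seeking reduced yield from tissue that remains alive, and log survival throughout. At day 14, move explants to half-strength MS with 1% sucrose and no 2,4-D, and count seven days later. Test specificity with L-kynurenine and IAA add-back, titrating both for these cultures.

A zero from directly plated explants of unknown viability is inconclusive and calls for a repeat. How often such deaths occur is poorly documented, but plating immediate and delayed groups together will show whether they happen under local conditions.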